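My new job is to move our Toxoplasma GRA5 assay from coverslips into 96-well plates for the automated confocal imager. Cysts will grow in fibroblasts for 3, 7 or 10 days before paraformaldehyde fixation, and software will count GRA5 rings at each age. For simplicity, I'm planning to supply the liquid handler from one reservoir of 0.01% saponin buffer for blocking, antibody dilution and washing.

One reservoir won't do. Constant saponin erases rings increasingly with cyst age, and the software would report that as biology. Is the detergent stripping GRA5 out? My best guess is yes.

I'll program one 10-minute step in 0.01% saponin, flush the lines, and run everything afterward detergent-free, which preserves the rings. That leaves day 3 walls invisible to Dolichos lectin and could overlook matrix protein, so companion wells will stay in saponin for those purposes. Only the 10-minute wells will go into the ring count across ages.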